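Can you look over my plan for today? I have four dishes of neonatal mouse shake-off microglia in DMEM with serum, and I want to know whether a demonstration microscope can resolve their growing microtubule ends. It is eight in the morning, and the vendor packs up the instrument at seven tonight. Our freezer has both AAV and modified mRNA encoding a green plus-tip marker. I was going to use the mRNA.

Transfect the mRNA now, since it can produce protein within hours. Try two amounts, look for comets from about four hours onward, and film the dimmest trackable cells.

Choosing mRNA because these cultures supposedly resist AAV would overlook an easy option. Given two days, single-stranded AAV-DJ with CBh at 5 × 10^4 genomes per cell provides low, even expression without measurably inducing inflammatory markers. Reports from other labs vary, so pilot that before relying on it. You have only eleven hours, however, so mRNA is right.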